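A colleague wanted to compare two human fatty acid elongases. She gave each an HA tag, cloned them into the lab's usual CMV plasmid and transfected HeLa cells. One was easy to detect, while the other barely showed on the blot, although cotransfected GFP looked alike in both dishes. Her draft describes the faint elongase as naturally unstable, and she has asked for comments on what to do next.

Most people would reach for a cycloheximide chase or a proteasome inhibitor. Either is premature, because she has not shown that the gap belongs to the enzymes. Sharing a plasmid does not cancel its influence. A backbone can serve one coding sequence well and a close relative badly, while GFP looks the same throughout.

She should first find a vector that differs between the promoter and start codon, and transfer both elongases with their HA tags and Kozak sequences intact. She should then blot the old and new constructs together, using two or more preparations of each plasmid and serial lysate dilutions to establish linearity. The quantity to follow over repeat experiments is the faint-to-strong ratio within each vector, corrected for loading.

If that ratio moves, she should report vector dependence, and if the bands become similar, she should drop any claim of inherently poor expression. If the gap survives, the chase is worth doing. Vector effects of this kind rest on limited evidence, so only the swap will show whether her pair is affected.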